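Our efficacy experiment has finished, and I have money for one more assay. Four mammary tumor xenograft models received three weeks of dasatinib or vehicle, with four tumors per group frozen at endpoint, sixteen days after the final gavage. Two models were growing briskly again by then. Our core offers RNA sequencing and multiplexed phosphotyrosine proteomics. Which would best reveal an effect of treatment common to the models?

Most people would order RNA sequencing, reasoning that phosphorylation rebounds once this short-lived drug clears. Yet transcripts may show no shared response, while weeks of dasatinib can leave its targets underphosphorylated for one to three weeks. Choose phosphotyrosine, and expect lower Src family signaling, possibly in the growing models too.

Have the core tag the peptides, perform antibody and then metal affinity enrichment, and normalize to channel medians from the unbound fraction. Phosphopeptide medians could conceal a general decline.

Express each site as log2(treated / vehicle mean) within its model. Test across models with Benjamini–Hochberg adjustment and inspect each model's direction. A convincing result has Src family kinases, substrates such as CDCP1 and tensin, and the additional targets DDR1 and ephrin receptors all down, with kinase enrichment agreeing. Make sure tumor size, protein levels and immune infiltration do not account for it.

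Such a result would show a drug footprint without proving growth dependence. Its duration is poorly mapped, so treat your day-sixteen measurements as the estimate for your regimen.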